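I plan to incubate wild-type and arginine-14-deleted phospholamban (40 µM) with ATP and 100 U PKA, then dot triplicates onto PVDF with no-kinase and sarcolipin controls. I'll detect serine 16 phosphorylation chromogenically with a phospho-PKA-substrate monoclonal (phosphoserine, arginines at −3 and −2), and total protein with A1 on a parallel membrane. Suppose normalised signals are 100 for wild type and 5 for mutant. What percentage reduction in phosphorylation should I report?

A phospho-PKA-substrate antibody recognises phosphoserine together with its neighbouring arginines, so its signal measures phosphorylation only when that motif is the same in the samples being compared. In wild-type phospholamban, Arg13-Arg14-Ala15-Ser16 supplies arginines at −3 and −2. Deleting Arg14 changes this to Ile-Arg-Ala-Ser, putting isoleucine at −3. Even a fully phosphorylated mutant could therefore give very little signal.

You cannot report a percentage reduction in phosphorylation from this blot. The 95% drop is a loss of antibody reactivity. PKA prefers the same pair of arginines, so a real phosphorylation defect is likely, but poorer phosphorylation and poorer detection both lower the signal, and these numbers cannot separate them. The no-kinase and sarcolipin controls establish background without showing whether the antibody can detect phosphorylated mutant. A1 also binds this cytoplasmic region, so the deletion may affect your normalisation too.

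Measure phosphate incorporation by a method that does not depend on the epitope. You could use [γ-32P]ATP and count the phospholamban band after SDS-PAGE, with protein quantified independently of A1, or use intact-protein mass spectrometry to measure the fraction carrying an extra 80 Da. Take several time points, since a long incubation with plenty of kinase can let a slow substrate catch up.

Until then, report that the mutant gave 5% of the wild-type normalised antibody signal and that its extent of phosphorylation is undetermined.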